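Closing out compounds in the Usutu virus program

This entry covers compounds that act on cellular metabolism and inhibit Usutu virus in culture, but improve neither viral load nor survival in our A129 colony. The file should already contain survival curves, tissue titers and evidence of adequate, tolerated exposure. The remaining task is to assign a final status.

1. Defer rejection. A129 mice lack type I interferon receptors, which even a metabolic drug might need. Evidence for this is slight, so check directly.
2. Run nontoxic drug and vehicle in infected A129 and matched wild-type primary macrophages, because this isolates the receptor's contribution. Both must support measurable replication.
3. Compare each genotype's log10(vehicle titer / treated titer), because untreated yields can differ.
4. Assign "unresolved" if only wild-type cells respond, since the mice may have hidden a benefit. If both respond, rejection is better supported.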